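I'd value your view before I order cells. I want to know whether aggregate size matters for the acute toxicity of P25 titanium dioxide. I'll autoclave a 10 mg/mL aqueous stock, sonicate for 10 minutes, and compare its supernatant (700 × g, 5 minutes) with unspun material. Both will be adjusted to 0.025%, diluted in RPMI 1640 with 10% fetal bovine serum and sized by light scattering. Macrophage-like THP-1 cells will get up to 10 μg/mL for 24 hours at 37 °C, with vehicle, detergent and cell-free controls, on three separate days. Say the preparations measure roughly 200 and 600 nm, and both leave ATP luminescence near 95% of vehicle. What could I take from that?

Your sizes are starting values, and the cells will see the particles over 24 hours in warm medium, where aggregates could grow or loosen. Could that erase the contrast? Salt alone would clump P25 quickly, but in 10% serum the particles pick up a protein coat that generally slows further aggregation. You have a few milligrams of protein per millilitre against at most 10 μg of titanium dioxide, so there is plenty to coat it, and collisions are infrequent at that dilution. Aggregates that survived ten minutes of sonication are also unlikely to fall apart in a still well. You are sizing them in the exposure medium, so I'd expect a substantial difference to persist. Even some drift would leave the main observation intact, since neither preparation harmed the cells measurably.

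Provided the detergent collapses the signal and the cell-free wells show no interference, you could conclude that neither the roughly 200 nm nor the roughly 600 nm preparation causes an appreciable loss of viability, judged by ATP, in macrophage-like THP-1 cells at up to 10 μg/mL over 24 hours. A reading of 95% is within ordinary variation for this assay, and is believable for P25 at such a modest dose.

So aggregate size made no detectable difference under these conditions. That statement covers your dose range, and doesn't rank the two at doses high enough to kill cells. I'd order the THP-1s.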